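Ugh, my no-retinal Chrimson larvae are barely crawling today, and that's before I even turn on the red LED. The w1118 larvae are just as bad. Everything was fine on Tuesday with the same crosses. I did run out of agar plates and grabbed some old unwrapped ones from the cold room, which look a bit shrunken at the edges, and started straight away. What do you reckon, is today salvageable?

Probably, yes. My bet is the plates. Unwrapped agar dries out, and larvae crawl poorly on a dry surface. If you used them straight from the cold room, they were also cold, which slows larvae dramatically. With w1118 just as sluggish and the LED still off, there's no reason to blame Chrimson or the crosses.

Pour fresh plates now with your usual recipe, typically 1 to 2% agar in water. Thin ones set in about 20 minutes and should be usable within the hour, once they've cooled to room temperature. Take new larvae from the vials, rinse off the food, and give them a couple of minutes to settle on the agar before recording.

While those set, warm an old plate to room temperature and try five fresh w1118 larvae on it. If they crawl normally, it was the cold. If they only perk up after you moisten the surface with a little water, it was dryness. Healthy third instars should cover roughly half a millimetre to a millimetre per second, though Tuesday's recordings are your best benchmark.

If they're still slow on fresh agar, check that the room and rig are around 23 to 25°C, then look at the larvae themselves. If you're using Tuesday's vials, you may now be picking animals close to pupariation, which slow right down. Avoid any with shortened bodies or everted spiracles, and take feeding third instars from the food or from a younger vial.

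Once the controls match Tuesday's, run the whole experiment on the fresh batch, keeping the retinal-fed larvae in the dark until then. Leave out this morning's recordings. If you can't pour today, borrow plates or use warmed, rewetted ones for a qualitative check of the light response, but don't pool those speeds with other days. Pour some spares too, store them bagged and upside down, and put them on the bench an hour before you need them.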